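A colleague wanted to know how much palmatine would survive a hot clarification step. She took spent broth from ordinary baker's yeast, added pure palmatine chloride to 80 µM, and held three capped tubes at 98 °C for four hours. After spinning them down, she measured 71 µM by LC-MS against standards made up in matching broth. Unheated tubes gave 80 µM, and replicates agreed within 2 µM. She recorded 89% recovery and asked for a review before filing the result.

File the result as written, with recovery calculated as 71/80, or 89%, and the other 11% entered as loss during the step.

There is a similar experiment in which that entry would be premature. When broth containing tetrahydropalmatine is heated to make palmatine, the precursor disappears at the first step of a four-electron oxidation. Much of the material missing at four hours is then probably only partly oxidized, and it can keep turning into palmatine for a day or more. In that setting, one heats until the product levels off before calling anything lost.

Her broth, however, came from ordinary baker's yeast, which makes none of these alkaloids, and the only one she added was fully oxidized palmatine. There was no precursor to stall along the way, so a 36-hour incubation would have no unfinished conversion to complete.

The unheated tubes provide the right baseline, the standards allow for the broth's effect on the signal, and the drop exceeds the replicate scatter. The data cannot distinguish breakdown from binding to the pellet, but either counts against recovery.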